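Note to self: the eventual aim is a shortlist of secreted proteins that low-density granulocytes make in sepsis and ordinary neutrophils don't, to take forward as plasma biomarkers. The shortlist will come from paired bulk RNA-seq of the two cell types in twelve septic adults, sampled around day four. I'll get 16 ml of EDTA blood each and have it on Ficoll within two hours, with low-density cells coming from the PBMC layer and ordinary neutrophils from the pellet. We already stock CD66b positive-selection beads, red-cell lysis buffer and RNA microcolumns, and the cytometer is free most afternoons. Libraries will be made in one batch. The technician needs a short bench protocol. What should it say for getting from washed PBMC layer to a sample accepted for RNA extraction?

Around day four of sepsis, 16 ml should usually provide enough low-density granulocytes for a microcolumn. Two hours to Ficoll is reasonable, and one library batch removes a source of variation. CD66b beads might stimulate the cells, but cold, quick handling and identical selection of the pellet fraction should limit any bias. Eosinophils also carry CD66b, though they mostly sediment, making them less likely to create hits specific to the low-density fraction.

What travels with the selected cells matters more. The familiar acceptance level of 90 to 95% purity works when wanted and unwanted cells contain similar amounts of RNA. Mature neutrophils contain very little, and a monocyte can carry ten or more times as much. At that ratio, 5% monocytes would supply about a third of the RNA. Immature granulocytes are richer in RNA, which softens the problem without removing it.

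Those contaminants will also be concentrated on the PBMC side in every patient, so pairing will not cancel them. Monocyte cytokines could then look exactly like the secreted products you want. The protocol therefore needs a strict limit on mononuclear cells, and your free cytometer makes that practical for every sample.

I would tell the technician to count the washed cells, lyse red cells if visible, and resuspend in cold buffer containing EDTA and albumin. They should incubate with CD66b beads as directed, select, wash thoroughly, and repeat the magnetic separation. Next they should set aside a small aliquot, immediately lyse the rest in extraction buffer, and freeze it at −80 °C. That afternoon, they should stain the aliquot for viability, CD45, CD15, CD14, CD3, CD19 and CD56, using CD15 because the beads may mask CD66b. Accept the lysate only if viability is at least 90%, granulocytes make up at least 99% of live leukocytes, and CD14-bright monocytes are below 0.2%, with the same rule for the pellet. As a final safeguard, drop candidates whose expression tracks residual monocyte content. I am confident that carryover is the main avoidable risk, although the exact cutoffs are my judgement.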